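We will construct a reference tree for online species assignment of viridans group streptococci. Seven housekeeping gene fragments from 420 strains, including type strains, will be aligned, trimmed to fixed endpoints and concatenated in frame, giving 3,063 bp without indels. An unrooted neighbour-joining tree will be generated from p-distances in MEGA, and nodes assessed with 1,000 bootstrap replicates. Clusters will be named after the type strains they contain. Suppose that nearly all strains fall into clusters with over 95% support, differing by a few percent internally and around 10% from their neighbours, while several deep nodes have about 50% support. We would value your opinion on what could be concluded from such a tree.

Every strain is compared over the same 3,063 positions, so differences in coverage or alignment cannot plausibly create the clusters. One error that does not cancel is repeated substitution at the same site, which makes p-distances understate long distances more than short ones. A simple correction turns 10% into roughly 11%, somewhat more with rate variation, while barely changing a few percent. This can affect deep branches, but it slightly understates the gaps between clusters.

The loci also need not share one history, because these streptococci recombine, and bootstrapping sites can give high support to a signal dominated by one gene. However, importing one of seven fragments from a neighbour 10% away shifts a strain by only roughly 1.4 percentage points. That could explain peripheral strains and contribute to weak deep nodes, but is small beside the observed separation.

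Finally, a type strain anchors a name without necessarily being central to its species. This matters little when it lies inside a distinct cluster, although clusters containing several type strains, or none, need taxonomic review.

The tree would therefore support distinct sequence clusters that can reasonably be treated as species and used for online assignment. Queries falling well within a named cluster can take its name, while outlying or intermediate queries should remain unassigned. Nodes with about 50% support leave those relationships between species unresolved without weakening the assignments, and an unrooted tree cannot show which lineage diverged first. The observed percentages describe these clusters and should not become a universal species cutoff.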